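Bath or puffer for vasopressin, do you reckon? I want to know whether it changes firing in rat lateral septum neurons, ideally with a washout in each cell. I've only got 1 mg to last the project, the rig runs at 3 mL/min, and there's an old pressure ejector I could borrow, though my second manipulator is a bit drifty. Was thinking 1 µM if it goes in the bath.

Bath. Your 1 mg is roughly 0.9 µmol, enough for about 900 mL at 1 µM. A five-minute application uses 15 mL, so expect around 40 to 50 applications allowing for priming and peptide content. You also get a known concentration and avoid the drifty manipulator.

Freeze single-use aliquots of 1 mM stock in low-binding tubes. Record five minutes of stable baseline, apply for three to five, and allow 15 to 20 for washout. Use one cell per slice, since responses can desensitise.

Borrow the puffer only if washout proves too slow or you need many more applications. In that case, include vehicle puffs, because pressure alone can change firing.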